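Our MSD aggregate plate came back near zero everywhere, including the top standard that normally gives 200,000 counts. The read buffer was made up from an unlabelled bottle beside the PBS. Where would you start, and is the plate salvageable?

Start with the read buffer, and yes, the plate may well be salvageable. MSD signal needs the coreactant in that buffer, so PBS or water would give near zero everywhere even with the sandwich intact.

1. Keep the wells wet, and get a labelled, in-date bottle of read buffer. Check the required strength, since Read Buffer T is commonly used at 1x or 2x, whereas MSD GOLD is used undiluted.
2. Remove the suspect liquid, wash gently three times with PBS containing 0.05% Tween, and add 150 µl per well for a 96-well plate. Reverse pipette to avoid bubbles and read promptly.
3. If the counts return, check the curve and QCs. The first read applied voltage, and antibody may have dissociated since, so expect lower signal and treat the results as provisional.

If it stays blank, the first read may have spoiled it, or the SULFO-TAG detection antibody was omitted or wrong. Run a top standard and blank on spare wells with fresh reagents, comparing the two buffers. Signal only with the new buffer confirms the cause. If both fail, check the detection and capture antibodies, and run the instrument's demonstration plate to test the reader.

Repeat any important samples on a fresh plate, and have the mystery bottle disposed of once you've tested it.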